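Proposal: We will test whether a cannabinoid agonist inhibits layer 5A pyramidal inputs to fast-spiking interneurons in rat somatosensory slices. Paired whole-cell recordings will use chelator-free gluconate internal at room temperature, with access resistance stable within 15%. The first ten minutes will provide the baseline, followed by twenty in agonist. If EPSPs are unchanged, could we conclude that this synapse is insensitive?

Review: Deteriorating access is the usual objection, but your criterion covers it. My concern is that the instrument acts on the living cells throughout, and can shift the very function it reports. In engineered heart tissue, a calcium sensor can strengthen mutant muscle and conceal much of its weakness.

Your presynaptic pipette could similarly conceal inhibition. At this connection, dialysing the pyramidal cell nearly doubles EPSPs over 20–30 minutes even without chelator, apparently by raising release probability. That rise could cancel a real drug effect, so a flat trace would not establish insensitivity.

Please run untreated pairs for 50 minutes, in layer 5A itself, since the layer 2/3 equivalent stays stable. Confirm the source by replacing each partner separately to see which restarts the growth. Then allow 30 minutes from presynaptic break-in, and collect 50–100 flat baseline sweeps before adding agonist.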